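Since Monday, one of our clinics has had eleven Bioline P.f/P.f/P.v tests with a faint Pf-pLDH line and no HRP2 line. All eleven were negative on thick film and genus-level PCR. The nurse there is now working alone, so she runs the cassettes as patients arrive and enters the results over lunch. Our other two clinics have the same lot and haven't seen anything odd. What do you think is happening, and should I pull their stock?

She is probably reading the cassettes too late, so I wouldn't pull the stock. Faint lines can appear as strips dry and blood flows back. Ask whether she reads them at lunch or just copies results noted earlier.

Give her a timer and have her read at 15 minutes, never after 30, writing the result on the cassette immediately. To confirm, run five to ten with known negative blood, photographing them at 15 minutes, 30 minutes and three hours.

If lines appear within the window, check blood volume, buffer drops and storage temperature, then compare with another clinic's kits. Quarantine her stock and notify the supplier if it still misbehaves when run correctly.

Correct the eleven records and follow up those patients, whose symptoms may still need a diagnosis.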